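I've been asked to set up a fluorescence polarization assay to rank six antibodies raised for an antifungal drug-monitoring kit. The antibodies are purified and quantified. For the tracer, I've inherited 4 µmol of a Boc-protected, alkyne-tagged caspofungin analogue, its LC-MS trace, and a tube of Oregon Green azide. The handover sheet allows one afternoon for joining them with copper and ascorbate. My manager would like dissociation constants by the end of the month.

Every binding curve needs that tracer, and the afternoon's chemistry could yield none. I can't take comfort from the Boc groups. The ring still offers a crowd of amides and hydroxyls, probably enough to soak up catalytic copper. I'll therefore put bipyridine in on the first attempt.

For the full batch, I need 0.5 mL of DMF, 8 µmol of azide and an argon atmosphere. My opening guess is 0.8 µmol of CuI premixed with 0.8 µmol of 2,2′-bipyridine, then 1.6 µmol of sodium ascorbate. Precedent is sparse and inconsistent, so I'll keep a drop ligand-free to see whether it matters here.

After two hours at room temperature, I'll look for the summed mass as singly and doubly charged ions, with dye absorbance in the same peak. If progress is slow, I'll go to 60°C. Then come C18, two hours in concentrated HCl and isopropanol (1:3) at room temperature, and C18 again.

Only then will I titrate antibodies against a fixed tracer concentration. Unattached dye could make all six look like nonbinders.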